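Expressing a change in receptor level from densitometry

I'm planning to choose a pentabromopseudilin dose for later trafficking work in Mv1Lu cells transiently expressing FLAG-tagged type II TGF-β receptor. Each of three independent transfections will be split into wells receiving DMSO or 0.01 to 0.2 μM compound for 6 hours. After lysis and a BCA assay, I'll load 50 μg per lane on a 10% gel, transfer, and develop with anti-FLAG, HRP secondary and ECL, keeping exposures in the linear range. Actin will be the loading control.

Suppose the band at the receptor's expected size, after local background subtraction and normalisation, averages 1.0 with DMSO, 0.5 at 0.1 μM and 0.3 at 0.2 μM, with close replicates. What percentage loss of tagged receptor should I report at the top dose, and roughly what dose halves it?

The calculation assumes that the band represents tagged receptor, so the first question is whether anti-FLAG could be detecting a native Mv1Lu protein of similar size. Such cross-reactions occur, and local background subtraction would not remove a co-migrating band. However, transiently expressed receptor usually gives a much stronger signal than these contaminants. For the result to be wholly spurious, a native protein would have to migrate at the receptor's position, dominate the signal and also fall steeply with compound within six hours. That combination is unlikely.

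A faint, constant contribution is more plausible, and its effect can be sized. If it supplied 10% of the DMSO signal, the fraction of receptor remaining at the top dose would be (0.3 − 0.1)/(1.0 − 0.1), or about 0.22. The loss would then be 78% rather than 70%, and the halving dose would move only slightly below 0.1 μM. Neither shift would alter the choice of dose. An untransfected lane would show any such contribution, but nothing described calls for a correction.

Normalisation is the other consideration, since actin can respond less than proportionally at 50 μg per lane. Here the exposures are kept linear and loading is already matched by BCA, so any remaining error should be small beside a roughly threefold fall. Splitting each transfection across the doses also keeps differences in transfection efficiency from masquerading as a drug effect.

The straightforward reading therefore holds. The loss at the top dose is (1.0 − 0.3)/1.0 × 100, so the figure to report is about 70% less FLAG-tagged receptor than with DMSO after six hours at 0.2 μM. The dose that halves the level is roughly 0.1 μM, read directly from the data rather than fitted, and it is a sensible starting point for the trafficking work.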